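A channel 40 µm deep, cast in a water-softening polymer composite, may be only 10–20 µm deep once soaked and heat-sealed. Inspecting it straight off the mold therefore overestimates flow. Any check made before the most demanding stage can approve something that will not do its job.

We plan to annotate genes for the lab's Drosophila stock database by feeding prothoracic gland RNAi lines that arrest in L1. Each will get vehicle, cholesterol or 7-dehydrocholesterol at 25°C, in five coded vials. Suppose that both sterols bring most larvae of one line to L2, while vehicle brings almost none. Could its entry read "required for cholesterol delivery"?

Reaching L2 is like leaving the mold in good shape, and the remaining development is the sealing still to come. With many ecdysone enzymes reduced, either sterol can still produce one molt in most larvae, probably by driving residual activity. The entry could therefore send later users too far upstream. Channels can be improved by heat-pressing, but here the failure is informative, and we need only look late enough to see it.

An advantage at L2 does not locate the defect. Before annotating:

1. Add ecdysone and, if obtainable, 5β-ketodiol and 5β-ketotriol. Include npc1a knockdown with cholesterol at 40 µg per ml as a supply reference.
2. Stage larvae on day 5, and follow cholesterol groups to their furthest stage.
3. Compare each precursor's L3 fraction with ecdysone's, provided ecdysone works well.
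4. Enter "suspected supply defect" for normal development on cholesterol, "limiting step" for a sharp jump between successive compounds, or "possible pathway-wide reduction" for a gradual rise.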